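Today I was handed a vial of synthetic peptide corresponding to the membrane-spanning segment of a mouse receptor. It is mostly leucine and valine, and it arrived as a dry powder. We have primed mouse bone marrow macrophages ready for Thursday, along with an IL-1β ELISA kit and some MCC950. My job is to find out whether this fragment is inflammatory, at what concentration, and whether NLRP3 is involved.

Most people would add water and vortex. With something this hydrophobic, that could leave microparticles, which understate potency and can trigger NLRP3 themselves when engulfed. Adding DMSO later won't reliably rescue it. I'll dissolve the powder directly in neat DMSO at 1 mM and match all wells at 1% DMSO. I'll titrate 0.1–10 µM, including several doses at 1 µM and below, and look for particles at 200× before interpreting MCC950. The evidence comes from candidalysin, and labs' results are mixed, so I'll compare both solvents on our cells.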